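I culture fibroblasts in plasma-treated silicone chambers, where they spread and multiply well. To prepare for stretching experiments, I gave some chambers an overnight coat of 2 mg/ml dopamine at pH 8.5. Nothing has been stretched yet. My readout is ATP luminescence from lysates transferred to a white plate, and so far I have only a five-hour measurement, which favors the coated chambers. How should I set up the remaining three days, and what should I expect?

Your luminescence comes from the ATP of all the cells present, so early values mainly record how many attached, while later values increasingly record how fast they divided. Polydopamine strengthens attachment, yet cells touching it tend to cycle more slowly. Because your silicone already supports growth, expect the advantage to fade after roughly 12 hours and become a deficit over 24–72 hours. Extrapolating from five hours would give the wrong ranking, and measuring ATP instead of dye reduction does not remove a real difference in cell number.

Harvest sparsely seeded coated and uncoated chambers together at 12, 24, 48 and 72 hours. Subtract blanks and plot their ratio. Count cells by DNA in companion chambers, then calculate ATP per cell, which should be similar in both groups. During exponential growth, calculate doubling time as elapsed time × ln 2 / ln(final count / initial count), starting from attached cells. Confirm any lengthening with EdU.

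The literature is not unanimous, so let this unstretched run establish whether your own cells behave this way.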